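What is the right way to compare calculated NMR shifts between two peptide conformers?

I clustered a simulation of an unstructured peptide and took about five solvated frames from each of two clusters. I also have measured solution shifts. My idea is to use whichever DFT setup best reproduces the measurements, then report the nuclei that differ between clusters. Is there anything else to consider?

Best answer: Choosing by agreement could leave you reporting far too few distinguishing nuclei. That criterion favors keeping explicit waters, since they improve amide proton shifts. Yet each frame traps its waters in different positions, broadening each cluster's values until most overlap. Averaging this out would probably take many water arrangements per conformation.

With five frames, remove the waters after relaxing the peptide inside its frozen shell, and compute shieldings in implicit solvent alone. Uniform bias cancels between clusters, while random spread stays. Your measurements describe the entire ensemble, so use them just to spot that bias.

For each nucleus, take the cluster means m and variances v, and evaluate |m₁ − m₂| / √[(v₁ + v₂)/2]. A value over 3.29 marks it as sensitive, although amides that change hydrogen bond partners deserve a second look. Include everything, since neither element nor atom type tells you what will pass. Run a fast empirical predictor such as SPARTA+ beforehand, too, as it may match or beat DFT here.

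Others have had mixed outcomes, so test both solvent treatments on a subset and compare the denominators.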